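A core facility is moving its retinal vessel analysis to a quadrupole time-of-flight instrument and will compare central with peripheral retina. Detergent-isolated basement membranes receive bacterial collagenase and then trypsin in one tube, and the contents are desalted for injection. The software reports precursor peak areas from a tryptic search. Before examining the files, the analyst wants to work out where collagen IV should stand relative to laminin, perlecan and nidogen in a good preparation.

The decisive detail is that nothing leaves the tube between enzymes. Everything collagenase releases is still available to trypsin.

Begin with how a signal arises. A protein's area is the sum of the areas of its identified peptides. For collagen IV, we can write:

Collagen IV area = area from helical regions + area from NC1 domains + area from other regions.

Collagenase cuts the helix into pieces whose ends a tryptic search does not allow, so the first term shrinks. Stopping here would predict a minor protein, perhaps level with nidogen. But each chain also ends in a globular NC1 domain that resists collagenase. Once dissolved and unfolded, these abundant domains can give intense tryptic peptides. The sum can therefore be large even when sequence coverage is poor. This explanation is likely but untested, and none of it depends on the mass analyzer.

Next, consider stoichiometry. The main trimer contains two α1 chains and one α2 chain. If their peptides respond similarly, their areas should be near 2:1.

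The procedure follows from this reasoning.

1. Suspend the membranes in 150 µL PBS, add 50 µL collagenase at 1,000 U/mL, and incubate for 24 hours at 37°C.
2. Reduce, alkylate and trypsinize overnight. Confirm complete dissolution by centrifugation and microscopy.
3. Desalt everything, inject 2 µg in triplicate, and search with trypsin specificity.
4. Exclude cellular proteins and compute share = 100 × protein area / total matrix area, for chains and families.
5. Expect collagen IV among the leaders, at roughly an eighth to a fifth of the total, which is several times nidogen 1. Laminin may exceed it.
6. Check the chain ratio. If collagen IV is weak, examine dissolution and NC1 peptides.

The range rests on limited evidence and describes signal rather than mass, so establish tolerances with replicates on the new instrument.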